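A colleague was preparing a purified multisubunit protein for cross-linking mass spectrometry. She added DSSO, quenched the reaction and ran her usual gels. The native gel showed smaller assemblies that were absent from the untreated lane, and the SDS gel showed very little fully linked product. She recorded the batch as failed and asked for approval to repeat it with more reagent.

The rejection is premature, because a DSSO-modified complex can come apart during electrophoresis yet remain whole in solution. She should pass similar concentrations of treated and untreated protein over the same size-exclusion column in physiological buffer. Matching elution means she can digest that peak. If other species appear, she should save the well-resolved intact fractions, abandoning the batch only if too little remains. The faint fully linked band does not establish failure either. A small or lysine-free interface offers little to bridge, however much reagent she adds.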